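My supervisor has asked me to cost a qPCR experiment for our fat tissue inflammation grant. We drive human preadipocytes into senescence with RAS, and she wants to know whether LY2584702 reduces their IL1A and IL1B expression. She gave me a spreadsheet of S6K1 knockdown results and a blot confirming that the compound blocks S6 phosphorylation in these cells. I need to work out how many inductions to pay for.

I should budget for a small reduction, say 20%, and accept that none may show. Neither file predicts the drug's effect: in RAS-senescent fibroblasts, losing one S6 kinase dampens cytokines without much altering phospho-S6, while LY2584702 blocks phospho-S6 and hardly dampens them. Preadipocytes could differ, so I will first split pilot inductions between compound and vehicle.

Their paired ΔCt differences will give a standard deviation s. Since 20% equals 0.32 cycles, I will cost 9.5(s/0.32)² + 3 pairs, giving each gene 80% power at two-sided α = 0.025.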